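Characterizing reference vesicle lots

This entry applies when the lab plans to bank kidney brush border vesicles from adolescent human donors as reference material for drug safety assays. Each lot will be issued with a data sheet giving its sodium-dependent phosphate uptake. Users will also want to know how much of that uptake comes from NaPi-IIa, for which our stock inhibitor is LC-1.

1. Test every lot with BAY-767 and LC-1 side by side. This matters most, because BAY-767 is NaPi-IIa-selective whereas LC-1 blocks NaPi-IIa, IIb and IIc. LC-1 takes out about 20–40 percentage points more sodium-dependent uptake in vesicles from frozen kidneys of infants and hypertensive people in late middle age, so alone it likely overcounts NaPi-IIa. Adolescent tissue falls outside that evidence and cannot be presumed free of the gap.

2. Use each compound at 100 µM, include a vehicle control, and match DMSO at 1%. Solubility prevents higher doses, and matching keeps solvent effects out of the comparison.

3. Stop uptake after 10 seconds at 25°C and pH 7.4. Deduct uptake in 125 mM KCl from uptake in 125 mM NaCl to remove the sodium-independent signal.

4. Divide the drop caused by each compound by net vehicle uptake and multiply by 100, which puts both on one scale. If neither causes a drop, hold the lot while you investigate the reagents and assay.

5. Enter the LC-1 result as "estimated total SLC34 activity" and the BAY-767 result as "NaPi-IIa lower bound, if selective at 100 µM". These recommended estimates still await comparison with a separate measure of NaPi-IIa in human tissue. Enter both even when equal, as equality is no proof of thorough or specific inhibition. Neither describes reabsorption in the donor.

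6. Enter the difference as "additional LC-1-sensitive uptake". NaPi-IIb/c is its likely origin, but incomplete NaPi-IIa block by BAY-767 has not been ruled out.

7. If a user needs the difference attributed, run these conditions on vesicles from cells carrying human NaPi-IIa as their one SLC34 transporter, corrected for non-expressing cells. Matching, near-total inhibition argues against residual NaPi-IIa, so in that case amend the entry to "presumed NaPi-IIb/c". In all other cases, issue the sheet with the wording from step 6.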